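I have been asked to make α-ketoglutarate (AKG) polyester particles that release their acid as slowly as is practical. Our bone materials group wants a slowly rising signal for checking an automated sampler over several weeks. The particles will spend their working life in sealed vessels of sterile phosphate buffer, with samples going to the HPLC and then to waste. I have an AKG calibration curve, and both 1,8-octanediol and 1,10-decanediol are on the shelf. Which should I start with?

My instinct is decanediol, since a more hydrophobic polyester should admit less water and hydrolyze more slowly. Is there a reason to distrust that?

There would be if I were dosing pre-osteoblasts. They engulf these particles, and hydrolysis frees one diol for every AKG. Decanediol particles can suppress differentiation where octanediol particles promote it, probably in part through diol toxicity. For that job, I would choose by tolerability.

But this batch meets only buffer and an HPLC column. There are no cells to harm, so release rate is the right criterion, and I will use decanediol.

I will melt it with equimolar AKG, starting with 120 °C under vacuum for 36 hours, and purify the polymer by precipitation. Then I will homogenize 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol, evaporate the solvent and wash the particles. Slow release is still only my expectation, so I will measure a curve by hand before using the batch to judge the sampler.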